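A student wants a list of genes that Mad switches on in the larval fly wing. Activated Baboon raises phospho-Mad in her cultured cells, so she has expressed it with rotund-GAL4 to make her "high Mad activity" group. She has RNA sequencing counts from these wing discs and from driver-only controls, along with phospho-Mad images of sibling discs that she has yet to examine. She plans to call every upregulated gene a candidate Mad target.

**1. What must she establish before labeling the groups?**

She must find out which way phospho-Mad moved, using this relation:

Observed signal = remaining endogenous signal + direct transgene output.

Unstimulated cells have little endogenous signal to lose, so they reveal only gains. In the disc, Thickveins already generates phospho-Mad with the type II receptor Punt, which Baboon also uses. Excess Baboon probably draws Punt away, while its preferred substrate, dSmad2, blocks direct Mad phosphorylation. Her "high" group may therefore be below normal, unless expression is weak, Punt is plentiful or dSmad2 is scarce.

**2. How can she find the direction and its cause?**

She should map the driver's domain, then look for loss in the normally bright central pouch and gain in the dim flanks. Endogenous staining outside the domain confirms that the stain worked, and Thickveins knockdown shows what loss looks like.

The key experiment is to co-express Punt, alongside a Punt-only control. Signal that returns or overshoots supports titration, although it is not proof, because Punt might simply boost Baboon's own activity.

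Separately, she should deplete dSmad2 with and without the transgene, using knockdown or a protein null because a missense protein may still compete. Strong ectopic signal only in the combination indicates substrate competition. If it persists when Thickveins is also knocked down, direct phosphorylation is likely.

**3. What follows for her gene list?**

If phospho-Mad fell, Mad-activated genes should be among the downregulated genes, and her rule would miss them. Changes in either direction could also come from dSmad2, so she should compare candidates against Thickveins knockdown. Evidence for this suppression is qualitative and limited, which makes her own images essential. She would need Baboon mutants to say anything about the receptor's normal role, and separate staining to extend her conclusions to pupae.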